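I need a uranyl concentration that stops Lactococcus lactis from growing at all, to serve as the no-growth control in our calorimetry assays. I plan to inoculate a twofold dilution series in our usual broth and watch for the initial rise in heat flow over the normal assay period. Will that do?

Yes. Early readings miss inhibition when cells grow normally at first and falter later, as one L. lactis strain does with uranyl. You want a dose at which growth never starts, which leaves no later phase to analyse.

Run your series in triplicate from one inoculum, with vehicle controls and cell-free uranyl blanks. Subtract the blanks and confirm that the controls grow. Then choose the lowest concentration at which no replicate shows a growth-related rise during the assay period, and use that as your no-growth control.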